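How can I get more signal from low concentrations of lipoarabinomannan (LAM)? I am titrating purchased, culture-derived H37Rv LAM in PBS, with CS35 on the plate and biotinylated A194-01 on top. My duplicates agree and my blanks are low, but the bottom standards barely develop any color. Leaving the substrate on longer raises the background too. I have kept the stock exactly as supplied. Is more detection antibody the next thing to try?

A third or so of native LAM's arabinan ends carry succinate within the region these antibodies recognize. Those esters probably hide binding sites, which extra antibody cannot uncover. Remove them with mild base, and expect saturation at roughly eight- to tenfold less LAM.

Mix an aliquot 1:1 with 0.5 N NaOH at 37 °C. Two hours is a conventional starting point, so try 30, 60 and 120 minutes and keep the shortest that gives the full shift. Neutralize with equimolar acid and desalt. Put a control aliquot through the same handling with premixed acid and base, then match the two by recovered carbohydrate.

Run twofold dilutions from 12.5 ng/mL, going four steps further with the treated LAM. Your gain is native EC50 divided by treated EC50. Find detection limits separately, at the blank mean plus three standard deviations.

Keep the sandwich format. Base also strips the fatty acids that help LAM stick to plastic, which hurts direct coating but carries no net penalty with CS35 capture. The benefit is unproven in urine or serum.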